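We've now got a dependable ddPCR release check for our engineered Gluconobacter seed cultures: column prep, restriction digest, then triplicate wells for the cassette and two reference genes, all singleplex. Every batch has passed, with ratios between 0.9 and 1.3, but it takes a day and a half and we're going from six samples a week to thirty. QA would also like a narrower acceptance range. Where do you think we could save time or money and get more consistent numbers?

Multiplexing is your biggest gain. With cassette and reference in one well, pipetting error cancels from the ratio. Run duplicate triplex wells if your reader allows, or two duplex wells, one per reference. Either cuts nine wells to two, so thirty samples plus controls fit on one plate.

Next, digest in the reaction mix, using 2 to 5 units of an enzyme that spares all amplicons. Then try diluted heat lysate instead of columns, which should make this a same-day test.

Harvest at a consistent growth stage and use references within about 10 kb of the insertion site, outside the homology arms, since replication can skew ratios between distant loci even in slow cultures. To see whether this explains any of your spread, measure a nearby gene against your current references across batches.

Run old and new methods together on about twenty samples across several days, including a known failing mixture. Let QA set limits from the good batches' mean and three standard deviations.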